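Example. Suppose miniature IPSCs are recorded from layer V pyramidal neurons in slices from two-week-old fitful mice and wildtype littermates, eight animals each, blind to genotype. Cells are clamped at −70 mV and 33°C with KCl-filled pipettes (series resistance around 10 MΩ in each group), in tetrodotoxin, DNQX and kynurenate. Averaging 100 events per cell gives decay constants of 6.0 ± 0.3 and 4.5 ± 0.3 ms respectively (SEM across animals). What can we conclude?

Tetrodotoxin blocks action potentials, while DNQX and kynurenate block ionotropic glutamate receptors, leaving responses to spontaneously released single vesicles of GABA. With high chloride in the pipette, these appear as inward currents at −70 mV. Their decay mainly reflects how quickly synaptic GABA-A receptors deactivate.

Could recording conditions have stretched the events in one group? Series resistance filters currents and cooling slows channel closure, but the mutants would need poorer access or colder slices for either to explain the difference, and both are matched here.

The difference is 1.5 ms, with a standard error of √(0.3² + 0.3²), or about 0.42 ms. With animals as the replicates, this gives t ≈ 3.5 on 14 degrees of freedom and p ≈ 0.003.

We can conclude that miniature IPSCs decay more slowly in layer V pyramidal neurons of two-week-old fitful mice, with a time constant about a third longer than in wildtype littermates. Each quantal inhibitory current therefore lasts longer and, for the same peak amplitude, would carry about a third more charge.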